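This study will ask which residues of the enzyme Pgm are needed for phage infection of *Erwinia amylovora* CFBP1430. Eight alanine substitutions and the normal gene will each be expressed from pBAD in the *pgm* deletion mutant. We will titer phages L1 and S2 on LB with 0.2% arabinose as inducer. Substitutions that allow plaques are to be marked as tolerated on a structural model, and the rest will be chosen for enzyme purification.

Residue assignments will rest on titer gains over an induced empty vector. Plaques alone cannot show that a variant works, because 0.2% arabinose on LB restores L1 and S2 infection of this mutant with no *pgm* at all. A dead enzyme could therefore be marked as tolerated and never purified.

1. Every batch will include the variants, the normal-gene construct, the empty-vector mutant and the wild type, each with and without arabinose. The stock, dose and medium will be shared.
2. We will count plaques from dilution series of each phage and calculate G = induced construct titer / induced empty-vector titer.
3. The normal gene will be evaluated first. If its G reproducibly exceeds one, variants will be ranked against that gain. Uninduced rescue will also count where the empty vector gives none.
4. If the normal gene cannot be distinguished from the empty vector, no residue will be classified.

In that event we will first try the native promoter on plain LB, where the construct's performance remains to be seen. Purification choices will wait for an assay that separates the normal gene from the empty vector.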